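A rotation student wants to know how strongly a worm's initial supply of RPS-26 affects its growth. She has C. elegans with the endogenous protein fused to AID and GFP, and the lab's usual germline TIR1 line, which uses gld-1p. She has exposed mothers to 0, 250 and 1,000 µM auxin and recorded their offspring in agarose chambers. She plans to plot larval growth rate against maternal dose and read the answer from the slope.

A flat slope would suggest that starting protein does not matter, when the treatment may never have changed it. By the chain rule, with growth rate g, hatchling concentration c and dose a, an effect acting through the protein obeys

dg/da = (dg/dc) × (dc/da).

She wants dg/dc, which she can learn only if dc/da is nonzero.

Now follow the protein from germ cell to hatchling. In a simple model,

dc/dt = s − [k + f(a)T(t)]c,

where s is synthesis, k is ordinary turnover and dilution, T is TIR1 activity and f is the auxin response. Wherever T is zero, dose drops out and synthesis can restore earlier losses. The driver sets T, so it must be chosen first.

The mainly distal gld-1p driver can leave hatchling RPS-26 unchanged even at 1 mM. Replacement during late oogenesis is one possible reason, although strength or timing could also explain it. The evidence is limited to one protein, so she should check her own images. The sun-1p driver extends into early embryos and does lower c. The procedure follows.

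1. Make sun-1p::TIR1 and the tag homozygous. Raise mothers auxin-free to L4, then give 250 µM IAA for 24 hours at 25°C. Keep same-strain untreated controls, because tagging slightly reduces size.
2. Transfer 1.5- to 2-fold embryos to separate auxin-free chambers with abundant food. Image every 10 minutes, using about 100 animals per condition across three experiments.
3. Calculate c = (fluorescence − background)/area at hatching. Titrate until treated/control is 0.85-0.90.
4. Derive volume V from straightened outlines, assuming rotational symmetry, and apply a three-point median filter.
5. Fit g = d(ln V)/dt by robust regression over roughly 2.5-6 hours after hatching, since the deficit fades during L1.
6. Confirm that g correlates with early c and that both recover together.

The result describes hatching with less protein, whether through reduced loading or embryonic degradation.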